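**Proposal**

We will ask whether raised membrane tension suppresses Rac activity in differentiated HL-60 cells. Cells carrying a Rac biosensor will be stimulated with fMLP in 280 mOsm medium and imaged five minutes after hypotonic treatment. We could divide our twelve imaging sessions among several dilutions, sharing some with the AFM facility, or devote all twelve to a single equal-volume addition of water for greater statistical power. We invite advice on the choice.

**Review**

The second design stakes everything on one input whose effect is presumed. That is risky with anything that adjusts to its environment, since a substantial disturbance can be absorbed before the variable under study shifts. If the cells absorb this dilution, twelve sessions could yield a convincing but mistaken claim that Rac ignores tension.

I favour the first design. Stimulated HL-60 cells can maintain tether force and polarity at 140 mOsm, exactly where an equal volume would put them. At 70 mOsm they tighten and depolarise. The basis of this buffering is unconfirmed, and experience elsewhere is mixed, so the applicants should verify it in their own hands.

Please spend the opening sessions on 140, 105 and 70 mOsm, with fMLP held constant. Record whether leading edges persist, and obtain paired tether forces before and five minutes after dilution. Commit the remaining sessions to the gentlest condition that consistently increases force within cells, and describe only such a condition as raised tension.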